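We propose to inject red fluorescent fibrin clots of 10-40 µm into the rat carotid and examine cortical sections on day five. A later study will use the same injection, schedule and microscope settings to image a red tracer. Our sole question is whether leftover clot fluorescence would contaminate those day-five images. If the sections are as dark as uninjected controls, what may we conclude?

Review: One late look at a removable object often misleads, because anything that comes and goes beforehand is missed. Slow imaging similarly overlooks the seconds-long visits of PP7 coat protein to RNA, whose brevity is unexplained. Small clots can indeed vanish from rat brain within a day, so these sections couldn't establish how many had lodged.

That error, however, requires a claim about earlier events. The authors ask only what is there on day five, and they measure exactly then. Consistently dark sections would mean that this procedure leaves no detectable interfering signal. They should keep the single endpoint and proceed as written.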